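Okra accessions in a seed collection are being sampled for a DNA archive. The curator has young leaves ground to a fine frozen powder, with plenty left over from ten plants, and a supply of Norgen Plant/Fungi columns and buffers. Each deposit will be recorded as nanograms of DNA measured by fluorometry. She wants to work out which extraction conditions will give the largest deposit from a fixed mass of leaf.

The usual approach is to lyse at 65°C to free more DNA, but this overlooks whether the column captures it.

Write yield as Y = D × R × B, where D is the DNA present, R is the fraction released, and B is the fraction of that recovered from the column. Fine grinding may already make R high. Heat could then mainly reduce B by dissolving mucilage. This mechanism is unproven, but this CTAB kit can recover substantially more DNA from young eudicot crop leaves without heat, making mucilaginous okra a good, untested candidate.

Equal masses of one powder share D, so it cancels:

Y₂₅ / Y₆₅ = (R₂₅ / R₆₅) × (B₂₅ / B₆₅).

Therefore, weigh two equal portions, at most 100 mg each, from all ten spare powders. Lyse one at about 25°C and one at 65°C for ten minutes, keeping everything else identical. Because the effects multiply, estimate the gain as exp(mean(ln(Y₂₅ / Y₆₅))). Adopt unheated lysis if this exceeds one, a Wilcoxon signed-rank test supports it, A260/A230 is near 2.0–2.2, and gels show intact DNA.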